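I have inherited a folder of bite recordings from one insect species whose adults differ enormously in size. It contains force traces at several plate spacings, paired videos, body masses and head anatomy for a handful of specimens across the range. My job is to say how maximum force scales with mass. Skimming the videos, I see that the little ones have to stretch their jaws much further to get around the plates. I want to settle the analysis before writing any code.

Above all, I need to locate the optimal opening angle separately for each size class. My instinct is to assume the little ones were handicapped, boost them using a common curve and accept a flatter slope. But if their optimum is also wider, the big ones could be the handicapped group, and I would be correcting backwards.

To get there I need comparable forces. The videos give me the joint axis, contact point and opening angle θ. I'll divide each reading by the cosine of the angle between bite and sensor axis, multiply by contact out-lever over tip out-lever, both perpendicular to the joint axis, and remove differences in sensor leverage. I must also confirm that spacing varied within classes, or I can't separate angle from mass.

Rotating each specimen's jaw geometrically gives fibre length L, pennation φ and effective in-lever Li. With muscle volume V and out-lever Lo, my model is:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

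I'll borrow peak stress σ and shape β from a close relative. That leaves the angle where L reaches its optimal length, Lopt, which I'll fit class by class with nonlinear least squares, ideally on at least eight animals within about 25% of each specimen's mass. Regressing those angles on mass tells me whether pooling is defensible.

Then I'll divide each curve by its maximum to get f, divide the standardised forces by f, and regress log force on log mass. The exponent moves by minus the slope of log f on log mass, so either direction is possible.

I want to see less scatter, no angle pattern in the residuals, and any trend in the optimum surviving removal of thin classes. Even so, a good fit won't be independent validation. The shift has support from just one species, and I'm assuming full activation, negligible passive force and the same σ and β at all sizes.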